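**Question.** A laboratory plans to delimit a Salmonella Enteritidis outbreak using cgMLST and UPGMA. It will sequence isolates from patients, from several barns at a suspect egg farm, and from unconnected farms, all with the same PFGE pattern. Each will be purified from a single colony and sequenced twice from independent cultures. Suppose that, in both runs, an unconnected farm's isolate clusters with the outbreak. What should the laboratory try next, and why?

**Model answer.** Cross-contamination during sequencing is the natural first thought, but agreement between independent cultures and runs makes it unlikely.

The weak point is that the method treats the most similar samples as the closest kin. That holds when all branches change at the same pace. Over short periods, however, some collect several mutations and others none, so a little-changed outsider may be joined to a group before one of its own more altered members.

Here the barns may hold a varied population, while another farm carries a near relative of its founder. Taking the cluster literally could implicate that farm wrongly and add patients who never ate the suspect eggs. Tightening the allele cutoff could discard real cases instead.

In Listeria monocytogenes, an unrelated isolate can be fewer core alleles from outbreak members than some are from each other, and neighbor joining can separate it where UPGMA fails. The evidence is narrow, so for Salmonella this is a suspicion to test.

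The laboratory should reanalyse its reads and judge membership by clade. It should use assembly-based calls, alone or combined with assembly-free calls, and root a neighbor-joining tree on a related isolate with a different pattern. If clustering caused the problem, the doubtful isolate should move outside the clade of barn isolates and linked patients. Either way, it should confirm with whole-genome SNPs, mapping to a close reference, filtering dense variants and building a bootstrapped maximum likelihood tree. Finally, it should list any variants separating that isolate from every member, and settle membership together with egg and hatchery traceback.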